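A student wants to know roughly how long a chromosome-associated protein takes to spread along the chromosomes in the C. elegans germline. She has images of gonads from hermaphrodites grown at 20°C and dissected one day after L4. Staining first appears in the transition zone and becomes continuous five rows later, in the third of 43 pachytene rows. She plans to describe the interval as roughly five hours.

Nuclei age as they move along the gonad, so elapsed time equals rows crossed divided by speed over those rows. Assuming one row per hour makes the two numbers equal. That assumption fails in the last 20 or so rows of pachytene, where nuclei slow down and transit takes about 1.5 times as long.

Her interval ends 40 rows before pachytene does, well ahead of the slowdown. Nuclei there move about 1.2 rows per hour, close enough to the customary figure for a rough estimate. Five rows ÷ one row per hour gives roughly five hours, as she planned.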